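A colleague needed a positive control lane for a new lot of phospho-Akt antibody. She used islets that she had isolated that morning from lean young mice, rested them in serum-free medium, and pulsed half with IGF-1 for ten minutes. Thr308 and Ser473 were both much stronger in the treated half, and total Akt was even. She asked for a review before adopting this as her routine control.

Ligand alone is the standard control, and its weakness appears in shipped human islets, where chronic mTOR/S6K1 feedback can leave Akt unresponsive. Those may need MSDC-0160 alongside IGF-1 for 90 minutes, although reports conflict and each lab should test that itself. Her islets, however, came straight from healthy mice, without transport or prolonged culture, and they plainly responded. There is no block to relieve. She should keep the IGF-1 pulse, normalize each site to total Akt, and confirm that the rise repeats with her next isolation.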